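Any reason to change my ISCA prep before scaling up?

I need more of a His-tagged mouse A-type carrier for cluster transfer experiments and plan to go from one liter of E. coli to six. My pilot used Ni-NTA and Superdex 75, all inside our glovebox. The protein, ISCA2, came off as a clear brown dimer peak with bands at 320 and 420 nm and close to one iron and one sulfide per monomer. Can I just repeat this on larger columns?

The standard choice is to keep everything in the glovebox, and its weakness is that some carriers do not stay soluble there. His-tagged mouse ISCA1 can precipitate during anaerobic purification even though it can keep a nearly full, transferable [2Fe–2S] cluster in air. With that protein, or an untested one, you would purify half a pellet each way and compare spectra before yields.

You have ISCA2, however, which purifies well anaerobically, and your pilot agrees. It is soluble, and its iron and sulfide content fits about one [2Fe–2S] cluster per dimer. You have no solubility loss for air to remedy, so go ahead in the glovebox.

Keep the buffers the same, increase the resin in proportion to the lysate, and avoid overloading the gel filtration column. Results with these carriers are not uniform across laboratories, so check the large batch against your pilot by overlaying the spectra and repeating the iron and sulfide assays. The smaller of those two values per monomer estimates occupancy. Then carry out your transfer experiments without oxygen, adding DTT if the acceptor needs a [4Fe–4S] cluster.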